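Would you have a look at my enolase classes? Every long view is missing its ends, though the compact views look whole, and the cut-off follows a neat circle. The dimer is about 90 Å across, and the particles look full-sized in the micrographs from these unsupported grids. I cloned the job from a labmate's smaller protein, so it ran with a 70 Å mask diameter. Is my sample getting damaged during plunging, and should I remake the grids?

This is almost certainly the mask, so don't remake the grids. A 70 Å circle can't hold a 90 Å dimer, and it trims about 10 Å off each end of the long views while leaving the compact ones whole. Damage from plunging would give fuzzy or irregular missing density, and would have no reason to follow a neat circle.

Rerun the 2D classification with a mask diameter of about 110 to 120 Å, which leaves room for slightly off-centre particles without letting in too much noise. Start from the full particle stack, because any selection based on the clipped classes may have thrown away good long views.

Check the extraction box first, as that may also have been inherited from the smaller protein. You want roughly 180 to 220 Å, which would be 256 pixels at 0.83 Å per pixel, and you can bin twofold for speed at this stage. If yours is much smaller, re-extract before classifying. While you are there, confirm that the pixel size, voltage and spherical aberration match your own collection, and look at the picking diameter and minimum particle separation. Settings meant for a smaller protein can put picks on individual subunits or pick one dimer twice. If you see that in the micrographs, repick with a diameter range of about 60 to 100 Å and remove duplicates.

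The new classes should show complete ends with a clear margin of solvent around them. If a few still touch the edge on one side, they are just off centre, and re-extracting with recentring will sort them out. Once they look right, carry the larger diameter into the 3D jobs, and regenerate any templates or initial model made from the clipped classes so that the truncation doesn't follow you downstream.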